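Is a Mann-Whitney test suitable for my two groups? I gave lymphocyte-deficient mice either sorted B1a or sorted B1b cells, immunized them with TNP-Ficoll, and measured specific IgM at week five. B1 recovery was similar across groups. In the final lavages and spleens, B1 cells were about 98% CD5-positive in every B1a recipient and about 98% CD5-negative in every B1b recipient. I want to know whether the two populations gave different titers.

Your endpoint CD5 staining shows that every mouse kept the phenotype it received, so yes, run the test. Group comparisons become misleading when B1a recipients accumulate B1b cells, which can make unequal subsets look equally responsive. That situation calls for relating each animal's specific IgM to its separate B1a and B1b counts. Reports of such mixing are inconsistent, so check each new cohort, but this one shows none. Treat each mouse as one observation, plot the individual titers, and report the size of the group difference alongside the p-value.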